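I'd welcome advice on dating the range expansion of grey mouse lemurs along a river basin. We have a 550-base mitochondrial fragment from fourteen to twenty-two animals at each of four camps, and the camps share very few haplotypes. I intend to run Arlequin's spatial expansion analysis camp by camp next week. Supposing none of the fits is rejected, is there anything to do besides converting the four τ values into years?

Lay each fitted curve over its observed mismatch histogram, for every polymorphic camp and all four combined. Look for a nonzero peak that the combined fit ignores and that also turns up within camps.

Passing won't settle this. Where structured grey mouse lemur populations have two such peaks, the model passes while capturing one, and τ tracks whichever dominates locally, yielding dates severalfold apart.

If you find one, present both peaks and say which each camp's τ tracks. Hold off interpreting τ until you have simulated successive expansions to see whether they could produce your pattern.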